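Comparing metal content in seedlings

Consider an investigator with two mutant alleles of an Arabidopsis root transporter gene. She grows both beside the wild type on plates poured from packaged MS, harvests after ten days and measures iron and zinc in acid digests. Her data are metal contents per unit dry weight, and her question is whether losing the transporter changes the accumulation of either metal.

The answer may depend on an ingredient outside the standard formula. Packaged MS can contain the chelator citrate. One product has 50 µM, a substantial amount beside the medium's 100 µM iron and 30 µM zinc. Citrate can decrease seedling iron and bring out zinc differences between genotypes. A common medium does not control for it, since mutant and wild type need not respond alike.

The baseline should therefore be prepared from individual salts. Divide each batch and supplement it to 0, 50 and 100 µM citrate, all at pH 5.7. Grow every line on each medium, collecting at least three pools of about 200 seedlings at day 10 and, ideally, again later. For each metal, divide mutant content by wild-type content and test the genotype-by-citrate interaction.

A difference that requires citrate is reported as a conditional phenotype. It should not be dismissed, for citrate-free medium alone can conceal a real defect. Because the effect has been little studied, the series is needed to establish whether it applies to a given mutant.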